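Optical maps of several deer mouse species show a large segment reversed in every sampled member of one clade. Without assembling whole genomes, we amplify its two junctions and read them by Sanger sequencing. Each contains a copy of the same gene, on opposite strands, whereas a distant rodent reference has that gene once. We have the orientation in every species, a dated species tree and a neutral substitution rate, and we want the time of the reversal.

Two gene copies begin accumulating differences when they duplicate, wherever they later move. If each changes at neutral rate r for time T, their corrected synonymous divergence is K = 2rT.

Let the inversion have age I, and let W be the wait between duplication and inversion. Then T = I + W, so

I = K/(2r) − W.

Repair of staggered breaks makes both at once, giving W = 0. A break between existing tandem copies also leaves one reversed copy at the far junction, but W may be millions of years. Either history allows a single-copy distant relative, and the second is too plausible to assume away. Since W cannot be negative, K/(2r) is an approximate maximum for I, unless gene conversion erased differences after inversion.

The maps supply independent limits. If the carriers' common ancestor has age A and their split from the nearest noncarriers has age S, then A ≤ I ≤ S, barring ancestral polymorphism.

Report that interval. Set W to zero only when K/(2r) fits it and alignment with uninverted DNA shows an arbitrarily copied segment, such as shared spacer with a truncated gene.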